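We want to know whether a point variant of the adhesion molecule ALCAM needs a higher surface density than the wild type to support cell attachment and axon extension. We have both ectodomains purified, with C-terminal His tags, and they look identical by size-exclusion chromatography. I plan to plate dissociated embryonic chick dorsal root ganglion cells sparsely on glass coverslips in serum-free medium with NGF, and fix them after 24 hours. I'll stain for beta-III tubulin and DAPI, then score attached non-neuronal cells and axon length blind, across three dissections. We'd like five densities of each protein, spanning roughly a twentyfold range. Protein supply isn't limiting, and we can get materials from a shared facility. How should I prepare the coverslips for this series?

Your comparison turns on how many usable molecules a cell meets, so start with how each protein reaches the glass. Ordinarily you would adsorb a dilution series onto polylysine or nitrocellulose. That shows whether a protein supports growth, but bound density need not follow solution concentration, and a point variant could adsorb or unfold differently. Matching size-exclusion profiles make aggregation an unlikely explanation, but say little about behaviour on a surface.

Polylysine adds another difficulty, because it supports attachment itself and could hide the threshold you want. You need an inert background, with density set by something the two proteins share. Their C-terminal His tags provide that, and also point the binding ends outward, as on a cell.

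A nickel-bearing lipid bilayer would capture the tags, but cells could gather the mobile protein into clusters and change the local density. Fixed anchors avoid this. A single nickel-NTA group may release its protein over a day in medium, so the tighter grip of tris-NTA is worth having.

The rest worries me less. Serum-free medium limits competing adhesive proteins, sparse plating limits axons growing over other cells, and blind scoring across three dissections is reasonable for detecting a substantial shift.

I would ask the facility for coverslips with a covalent PEG coating carrying five proportions of tris-NTA, spanning your twentyfold range. Charge them with nickel, saturate matched coverslips with either protein, and rinse well, so that the anchors set the density. Make two checks. First, measure bound protein on cell-free sister coverslips at plating and after 24 hours in medium, using calibrated fluorescence with an antibody that recognises both forms equally, and plot your results against those measurements. Second, include a nickel-charged, protein-free coverslip at the highest anchor density to confirm that cells do not attach without ALCAM. I am fairly confident this will give a fair comparison, though less sure that your first range will bracket both thresholds.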